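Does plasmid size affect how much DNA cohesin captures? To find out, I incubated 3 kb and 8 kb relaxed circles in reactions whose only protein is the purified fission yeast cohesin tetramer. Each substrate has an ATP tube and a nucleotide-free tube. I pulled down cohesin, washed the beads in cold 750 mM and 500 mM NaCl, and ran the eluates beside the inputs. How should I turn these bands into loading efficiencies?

You can use the recovery after your cold washes directly. That readout becomes misleading when nucleotide-bound cohesin and its loader enclose DNA in a channel between the loader and Smc3, especially if hydrolysis is blocked. Such reactions need prolonged warm salt treatment to clear the intermediate. Your tetramer is the only protein present, so there is no loader to form that channel.

Quantify each band within the linear range of your imager, using a dilution series of the same plasmid. Correct for the fraction of each sample run on the gel, then divide recovered DNA by input DNA. Show the ATP value beside the nucleotide-free background for each size. Loading without a loader is usually inefficient, so make sure the bands are clearly above your detection limit.

Blot for cohesin to check that capture was similar across tubes. On a parallel set of beads, cut each plasmid once and confirm that it moves into the supernatant, which supports topological binding. Then compare the two sizes across independent reactions.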